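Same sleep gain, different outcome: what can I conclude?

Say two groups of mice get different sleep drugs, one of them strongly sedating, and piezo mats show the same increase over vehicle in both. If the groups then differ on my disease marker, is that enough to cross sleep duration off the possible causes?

Confirm the match with EEG/EMG before crossing it off. Mats infer sleep from movement and breathing, and their error can depend on the drug. In amyloid-model mice, they can overstate sleep more with high-dose doxepin than with lemborexant, which makes this a risk for your pair.

Record both signals in an implanted subset under vehicle and each drug, at your doses and timing, with balanced order and washouts. The confidence interval for the between-drug EEG difference must exclude anything substantial relative to the gain. Failing that, say "piezo-estimated sleep" and keep duration as a candidate.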